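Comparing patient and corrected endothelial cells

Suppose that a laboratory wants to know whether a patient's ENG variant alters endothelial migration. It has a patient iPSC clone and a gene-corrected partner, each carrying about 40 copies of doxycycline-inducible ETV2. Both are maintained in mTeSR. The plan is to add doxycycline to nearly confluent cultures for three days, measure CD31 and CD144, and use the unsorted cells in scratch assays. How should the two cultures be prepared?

The induction medium strongly affects purity. Simply adding doxycycline to mTeSR gives about 80% CD31+CD144+ cells, leaving other cells to complicate the migration assay. LaSR, based on Advanced DMEM/F12, gives only about 30%. Plain DMEM/F12 gives over 95% in high-copy clones. Adding insulin lowers purity, so omit ITS and standard B-27 during induction as a precaution.

Seed 1–3 million single cells per well of a six-well plate on Matrigel in mTeSR with 10 µM Y-27632. After 24 hours, rinse and change to plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors. Feed daily and harvest with Accutase at 72 hours.

For each new clone, run mTeSR induction wells alongside and count live double-positive cells. Adopt plain medium if purity approaches 95%, and otherwise keep mTeSR if it does better.

Cell numbers fall in plain medium. Replate both genotypes at about 30,000/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, feed the next day, and expand for two days before setting up the scratch assays.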